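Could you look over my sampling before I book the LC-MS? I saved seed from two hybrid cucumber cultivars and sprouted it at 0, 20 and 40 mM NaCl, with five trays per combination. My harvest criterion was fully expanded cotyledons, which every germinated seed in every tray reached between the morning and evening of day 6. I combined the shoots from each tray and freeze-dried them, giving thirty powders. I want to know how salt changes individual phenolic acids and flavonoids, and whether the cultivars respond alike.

Run the thirty powders as they are, with each tray as one replicate.

Combining a tray's shoots causes trouble when some reach the harvest stage much later than others, say by a week. Such sprouts can differ in their phenolics and in their response to salt, and salt can alter how much each group contributes to the powder. You would then need separate early and late samples. Yours were all ready on the same day, including the salted ones, so there are no such groups to separate.

Mix each powder thoroughly, extract equal masses, and randomize the extraction and injection order. Include blanks, calibration standards and a repeated quality control sample, and express concentrations per gram of dry shoot.

For each compound and class, fit an ordinary two-way ANOVA with salt, cultivar and their interaction. The interaction tests whether the cultivars respond differently. Check the residuals, allow for testing many compounds, and report each salt level's difference from its own cultivar's control with a confidence interval.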